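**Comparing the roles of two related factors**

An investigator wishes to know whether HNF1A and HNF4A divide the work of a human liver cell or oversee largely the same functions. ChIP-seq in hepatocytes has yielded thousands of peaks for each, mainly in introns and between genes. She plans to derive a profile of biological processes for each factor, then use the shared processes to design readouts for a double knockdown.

Such peaks arise when an antibody recovers a factor with its bound DNA and the sequenced fragments pile up at binding sites. They record position, leaving the regulated gene to be inferred. Since enhancers may act across intervening genes, profiles based solely on distance can miss shared functions.

Construct one map for both factors. Sequence within 5 kb of a start site belongs to the nearest gene. Outside these windows, pooled DNase and CAGE enhancers belong to every target supported by direct ChIA-PET contact or by CAGE or DNase correlation. Their native limits should be retained, as enlargement to 1 kb is frequently harmful and seldom useful.

Above all, allot all remaining sequence to the nearest start site. Known links are too sparse to stand alone. Without this completion, a process may seem exclusive to one factor merely because the other's enhancers are uncatalogued.

Test each peak set with a length-adjusted method such as Poly-Enrich at FDR < 0.05, and draw readouts from the shared terms. Interpret differences cautiously, because the factor with more peaks generally has greater power.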